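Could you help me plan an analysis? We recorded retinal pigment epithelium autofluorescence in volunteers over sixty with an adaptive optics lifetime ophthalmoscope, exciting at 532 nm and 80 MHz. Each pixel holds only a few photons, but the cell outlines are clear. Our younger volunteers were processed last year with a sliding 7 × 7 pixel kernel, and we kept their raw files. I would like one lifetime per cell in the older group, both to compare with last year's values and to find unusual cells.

Sparse decay histograms contain very few late photons. That may be why pooling each cell's photons gives longer mean lifetimes than kernel fitting in dim retinal recordings: the slow tail becomes measurable. Aging also lengthens lifetimes, so your comparison could mistake processing for age.

1. Reprocess both groups identically. Segment the cells and sum their raw histograms, excluding one-pixel borders and incomplete cells.
2. Fit two exponentials by maximum likelihood, requiring at least 300 photons. Calculate τm = a₁τ₁ + a₂τ₂, with a₁ + a₂ = 1.
3. Run kernel fits on the same recordings and report the paired differences. Results vary between labs, so you need your own offset, even when both reduced χ² values are near 1.
4. Randomly thin the cell histograms to kernel counts and refit. If sparse photons are responsible, τm should fall. Try Bayesian fitting too, since the estimator can change the offset.
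5. Identify unusual cells by their phasor coordinates, g = Σh(t)cos(ωt)/Σh(t) and s = Σh(t)sin(ωt)/Σh(t), where h(t) is the cell's histogram and ω = 2π × 80 MHz. Individual fit components repeat poorly even after pooling, so report them only as image averages.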